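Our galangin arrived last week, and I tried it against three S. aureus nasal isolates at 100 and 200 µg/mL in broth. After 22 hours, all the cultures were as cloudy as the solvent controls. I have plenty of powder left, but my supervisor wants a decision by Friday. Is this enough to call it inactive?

Run 8, 16, 32, 64, 128, 256 and 512 µg/mL against each isolate, with constant solvent and cell-free blanks, and read every well. Galangin can inhibit within a narrow window, with growth returning at two to four times the MIC, so both your doses may have overshot. Results vary between labs, so check by repeating any window you find. Report the lowest reproducibly inhibitory concentration that prevents growth alongside any higher failures. Your MIC is currently undetermined, and only growth throughout the series would justify "MIC > 512 µg/mL."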